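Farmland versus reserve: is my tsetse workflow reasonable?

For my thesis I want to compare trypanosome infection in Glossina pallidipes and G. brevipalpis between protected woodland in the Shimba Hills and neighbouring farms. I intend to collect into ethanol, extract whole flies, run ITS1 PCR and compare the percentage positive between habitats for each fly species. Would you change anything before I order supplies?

Yes, I would extract just the head and attached proboscis. Your PCR will amplify trypanosomes that a fly has simply eaten, and you can expect abdomens to show them for as many as eight days, while heads do so for about one. Tsetse typically go three days or more between feeds, so a whole fly can reflect its last few meals. If cattle and wildlife differ in how often they carry parasites, that could look like a habitat difference in fly infection.

Order enough blades and dishes to use new ones for every specimen. Between flies, soak forceps in 10% bleach for over three minutes and rinse them. Freeze each tube in liquid nitrogen, crush the head, column-purify and elute in 60 µL. That single extract covers T. vivax, T. congolense and T. brucei, plus Sodalis if you want it later.

The case for heads comes from lab practice. You can check it on some of your own flies by seeing whether abdomen-only positives go with visible blood meals while head positives don't. For the thesis, compare habitats using the head results, and call your outcome "percentage with trypanosome DNA detected."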